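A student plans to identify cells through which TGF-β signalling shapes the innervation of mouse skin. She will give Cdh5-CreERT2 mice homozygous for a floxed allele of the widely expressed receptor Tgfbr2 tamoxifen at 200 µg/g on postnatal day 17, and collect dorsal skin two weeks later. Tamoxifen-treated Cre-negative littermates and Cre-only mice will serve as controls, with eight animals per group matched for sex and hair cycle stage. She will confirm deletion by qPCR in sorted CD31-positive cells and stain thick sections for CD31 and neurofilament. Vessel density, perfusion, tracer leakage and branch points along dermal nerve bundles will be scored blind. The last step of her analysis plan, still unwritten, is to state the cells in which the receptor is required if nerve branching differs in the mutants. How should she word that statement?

A conditional knockout places a requirement in whichever cells lost the gene. Because Tgfbr2 is widely expressed, naming those cells depends entirely on where Cre acted.

A pup of about 8 g will receive 1.6 mg of tamoxifen, roughly twice a common adult daily dose for its weight. Active metabolites persist for days, so even cells making little CreERT2 have a chance to recombine permanently. Cdh5 drivers act in both blood and lymphatic endothelium, and weak activity elsewhere cannot be assumed absent. The cells of most concern are those in and around the bundles being scored, including Schwann cells, perineurial cells and macrophages, all of which can respond to TGF-β.

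Could a small population matter? Suppose endothelium makes up 5 percent of the skin cells recovered, and a nerve sheath population makes up 1 percent. Complete deletion in that sheath could alter every bundle, yet the CD31 sort would discard those cells. Even testing the CD31-negative fraction would show only about a 1 percent loss of intact allele, far below what that qPCR could resolve. Her check establishes that endothelium was hit, but cannot establish that it was hit alone.

The other controls answer different questions. Treated littermates account for tamoxifen, Cre-only mice for Cre toxicity, and hair cycle matching for the normal remodelling of skin nerves. Normal perfusion and leakage would argue against damage secondary to failing vessels, but would fit deletion in nerve sheath cells just as well as a signal from endothelium.

Endothelium remains the likeliest explanation, but I am confident that this design cannot single it out. She should write, "Normal branching of dermal nerve bundles over this period requires Tgfbr2 in cells recombined by Cdh5-CreERT2 after tamoxifen on day 17. These include CD31-positive endothelial cells, although a contribution from other targeted cells has not been excluded." Before narrowing that to endothelium, she should give the same dose at the same age to mice carrying a Cre reporter and look for labelled CD31-negative cells along the nerves.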